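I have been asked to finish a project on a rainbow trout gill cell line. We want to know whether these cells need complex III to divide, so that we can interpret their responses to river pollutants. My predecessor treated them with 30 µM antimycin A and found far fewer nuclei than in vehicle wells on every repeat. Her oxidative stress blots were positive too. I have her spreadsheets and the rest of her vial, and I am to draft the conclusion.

All her repeats lead back to that vial. Antimycin is a fermentation mixture, and at high doses one lot can arrest cells that other lots leave dividing. Saturating complex III would not exclude a second activity, and her blots could be positive either way. The evidence for this is narrow and comes from rat H9c2 cells. Trout cells might really need the complex, so I have to test them.

My priority is to get three distinct lots from at least two suppliers, keeping hers as one. Every experiment will include all three across a dose range, plus vehicle, in one serum batch. I will check that oxygen consumption stays blocked, measure EdU incorporation and Annexin V/7-AAD staining, and calculate doublings as log2(final nuclei/initial nuclei). Each lot gets its own comparison with vehicle.

If all lots arrest growth at doses that block respiration, I will credit complex III, ideally after confirming with myxothiazol and another serum batch. If any lot blocks respiration throughout while division continues, I will write that inhibition alone is insufficient under our conditions.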